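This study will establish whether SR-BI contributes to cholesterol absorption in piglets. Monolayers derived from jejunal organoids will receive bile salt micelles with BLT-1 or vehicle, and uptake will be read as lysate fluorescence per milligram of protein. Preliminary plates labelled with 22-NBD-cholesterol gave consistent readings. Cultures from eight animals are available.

Tracer selection will precede sample sizing, because replication cannot reveal activity that a probe misses. In micelle-fed Caco-2 cells, BLT-1 can leave NBD unchanged while more than halving 21-methylpyrenyl-cholesterol uptake.

Findings vary between laboratories and may not transfer to pigs, so we will pilot both probes with 10 µM BLT-1. The responsive tracer's effect and variance will determine replication.

NBD will count as passive only after carrier, ezetimibe and SR-BI or NPC1L1 knockdown checks, since high-dose ezetimibe can reduce its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages.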